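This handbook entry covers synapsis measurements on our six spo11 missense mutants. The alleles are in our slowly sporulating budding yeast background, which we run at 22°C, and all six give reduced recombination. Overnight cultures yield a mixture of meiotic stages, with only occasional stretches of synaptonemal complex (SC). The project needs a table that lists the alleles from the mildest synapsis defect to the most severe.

1. Keep NDT80 functional in every isogenic, homozygous diploid, and avoid other prophase blocks. Prolonged arrest can give some severe mutants SC in almost all nuclei, probably through continued break formation, while others barely respond. Equal arrest can therefore scramble the table, even when the wild-type control looks normal.
2. Hold all cultures at 22°C, because many alleles are cold sensitive.
3. Pilot each strain at times bracketing 24 hours, since timing varies. Harvest when Red1-positive nuclei and SC peak.
4. Stain for Red1 and Zip1, and select at least 100 nuclei by Red1. This identifies prophase without lengthening it. Scan extra slides if necessary.
5. Call two or more Zip1 lines partial SC, and lines throughout the nucleus full SC. A lone line counts as none because it may be a polycomplex.
6. Tabulate (partial + full) / Red1-positive nuclei and full / (partial + full), which separate frequency from completeness.
7. Check the order at adjacent times to exclude timing effects. It should roughly match physically measured crossovers in unarrested cultures at 22°C.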